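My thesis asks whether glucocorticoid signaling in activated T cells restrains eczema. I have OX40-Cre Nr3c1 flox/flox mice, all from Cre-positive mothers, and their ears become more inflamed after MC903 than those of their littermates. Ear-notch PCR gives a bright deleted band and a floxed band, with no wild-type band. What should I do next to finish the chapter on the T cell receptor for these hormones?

Keep those mice. OX40-Cre recombines much of the normal epidermis, including hair follicles, so that bright band need not be inherited. Sorted B cells will let you check.

It also means that keratinocytes probably lack the glucocorticoid receptor, which could explain the inflammation regardless of littermate controls. Graft mutant marrow, or Cre-positive marrow with unfloxed Nr3c1, into irradiated congenic mice without Cre. Verify reconstitution after eight to twelve weeks and repeat MC903. Credit T cells only if the stronger response tracks the donor, ideally confirmed by transferring purified T cells.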